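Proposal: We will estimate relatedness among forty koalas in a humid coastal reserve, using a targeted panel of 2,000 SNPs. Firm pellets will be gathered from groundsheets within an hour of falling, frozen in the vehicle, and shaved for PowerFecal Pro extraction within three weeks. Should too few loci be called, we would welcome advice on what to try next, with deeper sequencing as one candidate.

Review: The applicants want a thin coating, and propose to cut it from a mass of unwanted material. A blade probably recovers only part of such a coating while bringing along what lies beneath, and later effort cannot restore what was never collected.

Here the coating is koala cells, and the mass is digested leaf. Even fresh pellets, frozen and shaved, leave about two thirds of loci uncalled. Many pairs of animals would share too few calls for a useful estimate, and the applicants might wrongly abandon faecal sampling.

I would change the collection before buying more sequence, and would do so from the outset. Each fresh pellet should go into a roomy tube containing 800 µL of CD1 lysis buffer and be shaken, without breaking, so that its whole surface is washed. The pellet is then removed. The wash should be kept cold, frozen at −20°C as soon as possible, and put directly into the kit's first step within a month. Expect roughly a sixth of loci to be missing, which is close to the performance of tissue.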